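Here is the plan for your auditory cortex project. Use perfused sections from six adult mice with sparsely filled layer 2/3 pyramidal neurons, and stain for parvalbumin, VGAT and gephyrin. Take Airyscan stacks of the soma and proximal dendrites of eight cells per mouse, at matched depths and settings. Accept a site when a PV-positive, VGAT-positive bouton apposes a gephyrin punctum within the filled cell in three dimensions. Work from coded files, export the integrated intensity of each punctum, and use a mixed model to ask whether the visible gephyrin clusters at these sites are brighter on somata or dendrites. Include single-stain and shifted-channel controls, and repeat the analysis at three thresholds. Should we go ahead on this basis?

What would worry me most is something that makes gephyrin look brighter in one compartment regardless of how much is there. Perfusion fixation can mask gephyrin, and antibody penetration falls with depth, but I am comparing somata and dendrites of the same cells at matched depths. Those effects should mostly fall on both alike. The soma also holds much more fill than a dendrite, so bleed-through could inflate somatic values, but the single-stain controls should reveal that.

Misassigned synapses are another possibility, since PV boutons crowd around neighboring cells too. Requiring PV and VGAT together, opposite a punctum inside the filled cell in three dimensions, is a reasonably strict test, and the shifted channels estimate how often it is passed by chance. The same requirement should exclude most autofluorescent granules in adult somata.

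I am less sure about segmentation. Integrated intensity depends on where I draw a punctum's edge, adjacent clusters can merge, and the poorer axial resolution makes orientation matter somewhat. If that drives a difference, I would expect it to shift noticeably across the three thresholds, and coded files keep my expectations out of the selection. Very dim clusters will still escape, but my question is explicitly about visible ones, and it makes no claim about all PV synapses or their strength.

Hundreds of puncta could give me false confidence if I treated them as independent. The mixed model handles that by grouping them within cells and mice and letting the compartment difference vary among them. Six mice may leave a small effect unresolved, although the pairing within cells makes good use of them.

I don't see a likely failure that the design leaves uncovered, so I will go ahead with the plan as written.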